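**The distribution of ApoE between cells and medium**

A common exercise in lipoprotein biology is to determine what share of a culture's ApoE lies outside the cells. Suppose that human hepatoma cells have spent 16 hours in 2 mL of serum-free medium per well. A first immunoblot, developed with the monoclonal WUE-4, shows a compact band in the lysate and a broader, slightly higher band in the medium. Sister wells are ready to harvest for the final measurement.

The two compartments must first be made equally visible to the antibody. Secreted ApoE can carry much more sialic acid than cellular ApoE, which both slows its migration and weakens its WUE-4 signal. Direct densitometry then understates the share in the medium. Boiling in SDS, adding up the bands and calibrating against recombinant protein all leave this error in place. The remedy is to remove the sialic acid enzymatically.

Collect the medium, and lyse the cells in buffer containing 1% Triton X-100 and protease inhibitors. Avoid SDS, which can inactivate the enzyme. Record both volumes. Dilute medium may be concentrated on a 10 kDa filter, provided that recovery is checked.

Divide each medium and each lysate into two equal portions. One receives broad-specificity neuraminidase, and the other receives buffer as a mock digest. Incubate both at 37°C, initially for one hour, then add sample buffer and load them side by side. Include a lane of enzyme alone to reveal any cross-reaction.

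Digestion is complete when the upper bands have merged into a faster one and additional enzyme or time yields no more signal. Because bands may darken, establish the linear range afresh.

Sum the ApoE bands in each lane. Divide each digested signal by the fraction of the original sample loaded, giving whole-well totals M for medium and C for cells. The share in the medium is M / (M + C). Calculate also the gain, digested signal over mock signal, for each compartment. A larger gain in the medium shows that the untreated blot understated that share.

The evidence for this bias is limited to one antibody and cultured liver cells, and sialylation within the epitope remains an unproven explanation. Important findings deserve confirmation by mass spectrometry of unglycosylated peptides. Even a corrected M represents release minus reuptake and degradation.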